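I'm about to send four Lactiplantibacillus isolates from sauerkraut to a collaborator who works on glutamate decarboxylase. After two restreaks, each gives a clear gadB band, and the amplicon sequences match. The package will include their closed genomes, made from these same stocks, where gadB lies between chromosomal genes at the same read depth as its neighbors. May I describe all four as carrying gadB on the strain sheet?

Yes, go ahead. Doubt arises when an isolate from a mixed community has only a band and an amplicon sequence behind it, because tiny amounts of foreign template can supply both, even after several colony purifications. Your genomes already place *gadB* in the chromosome at ordinary depth, which trace DNA would not do. The PCR means what it appears to mean, and qPCR would add nothing to this claim. List all four as carriers, give the gene's coordinates on the sheet, and ship them.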